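How can something break without a test noticing? A piece of the cell protein Alix attaches to a viral protein at two points. Sever one attachment by mutation, and the standard binding test still comes back positive, thanks to the survivor.

Mouse blood stem cells pose a similar puzzle. Some drugs that dampen immune signalling slow their expansion in one medium but not in another, where inflammatory molecules possibly fill the gap. Apparent health can mean that a reserve has taken over.

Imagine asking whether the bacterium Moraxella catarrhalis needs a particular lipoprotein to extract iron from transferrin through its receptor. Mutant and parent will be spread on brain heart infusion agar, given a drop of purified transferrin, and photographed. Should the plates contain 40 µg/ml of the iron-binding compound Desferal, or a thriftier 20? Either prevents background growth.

A photograph shows that cells ate, without showing how, so any reserve supply would excuse the missing part. The reserve here is probably iron that transferrin lets go, gathered by other transporters. It could make a vital lipoprotein look expendable.

Choose 40. At 20, bacteria without the essential receptor, TbpA, grow as well as their parent, spotless background notwithstanding. Include that receptor mutant and confirm that it fails. Then repeat at both ends of the range where it fails and the parent thrives, usually 30 and 50, because stringent plates can also make a mere assistant look vital.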